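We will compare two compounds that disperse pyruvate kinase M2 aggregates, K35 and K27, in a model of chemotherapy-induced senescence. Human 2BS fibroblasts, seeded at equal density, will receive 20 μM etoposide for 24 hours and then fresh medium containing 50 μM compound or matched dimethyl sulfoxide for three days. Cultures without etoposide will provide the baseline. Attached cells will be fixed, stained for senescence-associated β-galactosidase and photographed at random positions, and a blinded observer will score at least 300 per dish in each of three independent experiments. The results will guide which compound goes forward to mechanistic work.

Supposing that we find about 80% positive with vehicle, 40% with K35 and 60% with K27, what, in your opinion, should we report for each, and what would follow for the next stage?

Because only attached cells are scored, selective killing of senescent cells could lower the positive fraction. Starting from 80 positive and 20 negative cells, reaching 40% by killing alone requires losing about 67 positives, leaving a third of the culture. Reaching 60% requires losing 50, leaving half. Such depletion is possible, but would be conspicuous in random photographs of equally seeded dishes, and nothing described suggests it. Modest toxicity would not suffice, since losing a fifth of the positives still leaves 76%.

Overgrowth by unaffected cells could also dilute the positives, but K35 would need to give them a sixfold advantage over their vehicle counterparts in three days. That is unlikely in fibroblasts recovering from etoposide. Both compounds are added after etoposide removal, so neither can reduce the initial exposure.

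The report should state that K35 lowered β-galactosidase positivity from 80% to 40%, a 40-point or 50% relative reduction, and K27 lowered it to 60%, a 20-point or 25% reduction. The untreated baseline and cells per field from the existing photographs should accompany these figures. K35 is more effective at 50 μM and should go forward, with the next stage testing whether PKM2 dispersal causes the effect and whether other senescence features and proliferation also change.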